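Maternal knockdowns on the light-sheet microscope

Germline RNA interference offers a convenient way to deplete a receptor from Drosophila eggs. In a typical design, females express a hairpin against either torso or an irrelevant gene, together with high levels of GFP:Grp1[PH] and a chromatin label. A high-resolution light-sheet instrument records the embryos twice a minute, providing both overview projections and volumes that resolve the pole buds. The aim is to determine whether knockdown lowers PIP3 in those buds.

The overview projections are unsuitable for this comparison. A highly expressed Grp1 probe can retain or enlarge its polar domain when Torso signaling is lost, making an effective knockdown look like a failure on any microscope. Binding to other phosphoinositides is one unproven explanation.

Work from the raw volumes instead.

1. Outline every bud and its nucleus in three dimensions.
2. Erode the bud and remove the nucleus to obtain cytoplasm. Subtract the eroded bud from a dilated copy to obtain the rim, retaining voxels above 105% of the perinuclear cytoplasmic mean.
3. Calculate mean rim intensity divided by mean cytoplasmic intensity, then average each embryo's buds.
4. Register recordings to cycle 10 metaphase and graph the previous 300 seconds.

Registration is essential because control buds have already lost much of their Torso through GCL. The remaining contrast may be evident at metaphase yet undetectable two and a half minutes sooner. Since this expectation rests on sparse evidence from mutants, fix the test time with a separate knockdown pilot, then compare embryos by Mann–Whitney test.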